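A PCR test on sheep nasal swabs is meant to find carriers of a respiratory mycoplasma. Yet diluting the extracts tenfold can reveal more carriers, because something extracted with the target, possibly background DNA, inhibits amplification.

Mass spectrometry of plasma has a similar difficulty. Remove most of the sodium, and some sodium-bound amino acids give larger peaks, probably because sodium was hindering their ionisation. In both, the target's companions weaken the measurement.

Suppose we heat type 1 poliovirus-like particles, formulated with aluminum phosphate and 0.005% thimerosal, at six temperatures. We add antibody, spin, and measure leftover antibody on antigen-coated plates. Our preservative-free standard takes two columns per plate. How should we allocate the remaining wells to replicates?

Before counting wells, notice that the samples bring along something the standard lacks. Such passengers can depress a signal in every replicate alike. Ours is thimerosal, which stays in the supernatant and can lower the maximum signal and change the slope, apparently by affecting the coating antigen or antibody. Unlike PCR, this competitive assay reads weak signal as more target, so we could precisely overestimate what survives.

Give those two columns to an unheated 4 °C reference of the identical formulation, thimerosal included, diluted like the samples. Fit it, and fix its plateaus and slope for that formulation alone. Calculate percent remaining from the curve midpoints, as 100 × reference EC50/sample EC50. Then fill the remaining wells with replicates, keeping each beside its matched reference.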